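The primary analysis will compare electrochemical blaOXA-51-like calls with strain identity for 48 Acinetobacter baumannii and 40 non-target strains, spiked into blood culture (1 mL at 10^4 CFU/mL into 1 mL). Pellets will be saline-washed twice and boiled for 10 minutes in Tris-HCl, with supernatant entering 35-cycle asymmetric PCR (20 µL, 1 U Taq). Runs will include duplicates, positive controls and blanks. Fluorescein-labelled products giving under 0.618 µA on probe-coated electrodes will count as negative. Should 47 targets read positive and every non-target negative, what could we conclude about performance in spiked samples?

The electrode reports labelled product captured by its probe, so a positive call requires both amplification and sequence recognition. Blood culture components can inhibit Taq, but this would cause missed targets, and 47 positives would show that washing and boiling were generally adequate. Provided the controls and blanks behave, we will report sensitivity of 97.9% (47/48; exact 95% interval roughly 89–100%) and specificity of 100% (40/40; roughly 91–100%). The missed strain will remain a false negative in the analysis. We will conclude that, at the 0.618 µA cutoff, the assay accurately distinguishes A. baumannii from the tested non-targets in blood culture spiked to about 5 × 10³ CFU/mL.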